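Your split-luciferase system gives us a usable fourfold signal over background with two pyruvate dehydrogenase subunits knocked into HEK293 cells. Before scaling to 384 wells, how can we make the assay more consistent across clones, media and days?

I'd first normalise luminescence to cell number in the same well, using a fluorescent viability readout such as CellTiter-Fluor before adding substrate. Then choose one screening clone and two backups, with sequenced junctions, matched tagged allele numbers and similar subunit levels by western. Check PDH activity or pyruvate-driven respiration against parental cells, since two tags can impair a complex that tolerates either alone.

For media, use one serum lot and a fixed formulation, because glucose, pyruvate and glutamine affect PDH regulation. Change into fresh, phenol red-free, HEPES-buffered medium a fixed time before reading, say two hours.

For consistency across days, freeze a large, mycoplasma-free bank and start every run at the same interval after thawing. Try 5,000 to 10,000 cells per well on poly-D-lysine, resting plates for 20 minutes before incubation to reduce edge effects. Keep reading temperature and time after substrate addition constant.

Put 16 vehicle wells and 16 low-control wells, such as single-tag cells, on every plate, and express results relative to those. Fourfold is enough if pilot plates on three days give CVs near 10% or lower and Z′ above 0.5.

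Finally, counterscreen hits against intact luciferase targeted to the matrix, which catches luciferase inhibitors and general import defects.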